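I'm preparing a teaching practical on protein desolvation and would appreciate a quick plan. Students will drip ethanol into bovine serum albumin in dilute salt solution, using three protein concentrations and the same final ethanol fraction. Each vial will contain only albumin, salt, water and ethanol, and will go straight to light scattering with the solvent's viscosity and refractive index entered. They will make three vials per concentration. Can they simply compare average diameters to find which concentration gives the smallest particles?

Yes, they can. An extra influence on size can arise when a crosslinker such as DTSSP is present during desolvation, since more of it can yield larger particles. Your vials contain no crosslinker at any stage, so that issue does not enter this practical.

Have the students use the same stirring speed, ethanol addition rate and interval before measurement. They should then calculate the mean and standard deviation for each set of three vials, plot diameter against albumin concentration, and report which concentration gives the smallest particles.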